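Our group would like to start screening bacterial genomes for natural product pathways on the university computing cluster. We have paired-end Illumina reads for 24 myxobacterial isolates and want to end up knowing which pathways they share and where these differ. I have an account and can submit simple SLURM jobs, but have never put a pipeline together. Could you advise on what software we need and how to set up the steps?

I'd use fastp for trimming, SPAdes with `--isolate` for assembly, QUAST and CheckM2 for quality, Bakta for annotation and antiSMASH to find pathways. Give antiSMASH the unannotated assembly with `--genefinding-tool prodigal`, since it inherits an annotation's omissions (Prokka, for example, drops genes overlapping predicted RNAs). BiG-SCAPE then groups shared pathways into families, and clinker shows where their genes differ.

Give each tool its own conda environment and download databases beforehand, since compute nodes may lack internet access. Get one isolate working through antiSMASH in a single script, then submit it with `--array=1-24`, reading names from a sample list. Start with 16 CPUs, 64 GB and 12 hours each. Run BiG-SCAPE once afterwards, including MIBiG references.

Short reads often split large myxobacterial PKS and NRPS clusters, so check contig edges and search for missing genes with tblastn before believing a difference, and add nanopore reads for your best isolates.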